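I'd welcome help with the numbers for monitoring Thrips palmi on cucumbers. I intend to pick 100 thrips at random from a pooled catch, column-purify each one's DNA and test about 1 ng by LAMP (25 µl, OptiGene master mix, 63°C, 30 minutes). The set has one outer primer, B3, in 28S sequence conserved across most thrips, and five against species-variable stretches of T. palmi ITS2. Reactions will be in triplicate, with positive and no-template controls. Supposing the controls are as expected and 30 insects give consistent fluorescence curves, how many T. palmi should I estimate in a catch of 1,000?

The count depends on each insect's identity surviving extraction and amplification. Column purification leaves some DNA behind, but the input is then set at about 1 ng, roughly thousands of genome copies, each with many ribosomal repeats. Losses would have to be enormous to turn a T. palmi negative, and individual extraction keeps each result tied to one insect.

In the reaction, B3 could anneal to the 28S sequence of other thrips. However, an outer primer only helps displace a strand, and alone gives at most linear copying. Exponential amplification requires the inner primers to recognise several sites in the right order and form self-priming loops, and those sites lie in species-variable ITS2. A relative would need to match nearly all of them, which is unlikely, so the conserved primer should not inflate the count.

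The 30 positives therefore represent 30% of a random sample, giving an estimate of about 300 T. palmi in the catch of 1,000. The 95% sampling interval is roughly 220 to 390. The triplicates confirm each identification, while the sample size remains 100 insects.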